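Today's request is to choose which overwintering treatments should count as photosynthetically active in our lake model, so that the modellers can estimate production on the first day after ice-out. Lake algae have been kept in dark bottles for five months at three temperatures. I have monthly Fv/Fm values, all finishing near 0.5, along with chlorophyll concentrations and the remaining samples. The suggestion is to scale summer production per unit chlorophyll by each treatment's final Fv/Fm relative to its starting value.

That scaling assumes these cells can move electrons as soon as light returns, and nothing in my spreadsheet tests that. Fv/Fm describes the potential efficiency of the photosystem II that is still fluorescing. It can look normal after long darkness even when transport is undetectable, so I could give the model substantial production from cells that initially deliver next to none. I need rapid light curves before I classify anything.

1. I'll dark-adapt every subsample for ten minutes and record (Fm − Fo)/Fm.
2. On that same subsample, I'll run nine 20-second steps of increasing light, using fresh lake algae to find a range that reaches saturation.
3. For each irradiance E, I'll take the fluorescence in the light, F, and its pulse-saturated maximum, Fm′. Then Y = (Fm′ − F)/Fm′ and rETR = 0.5 × Y × E, assuming light is split evenly between the photosystems.
4. For samples that respond, I'll fit rETR = E/(aE² + bE + c) and obtain rETRmax = 1/(b + 2√(ac)). This should be compared with a starting curve, but I have none, so fresh material is only a rough reference. Next time, we need curves from day zero, weekly at first.
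5. If a sample gives no response, I'll test a filtered blank and active algae before recording transport as undetectable.
6. I'll count pigmented and unpigmented cells, noting collapse and chytrids. This is only a cross-check, since coloured cells can lack transport too.

Only treatments with measurable transport go into the model as initially active, and only those get a photophysiological comparison. Even then, rETR is relative and is not a carbon fixation rate.

The others could be dormant or dead, which matters for later spring production. I'll return them to favourable conditions and repeat the curves over at least a week. If the modellers need an answer today, I can tell them that variable fluorescence remains, but that active photosynthesis has not been established.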